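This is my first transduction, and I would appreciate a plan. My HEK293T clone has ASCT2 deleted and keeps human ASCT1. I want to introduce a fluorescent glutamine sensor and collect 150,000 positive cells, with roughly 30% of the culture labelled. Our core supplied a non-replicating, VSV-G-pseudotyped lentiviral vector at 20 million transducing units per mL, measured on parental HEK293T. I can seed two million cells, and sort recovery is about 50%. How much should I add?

You can work directly from the core's titre. Deleting ASCT2 matters when the vector's envelope depends on it. With BaEV envelope, for instance, the remaining human ASCT1 is such a poor substitute that effective titre can drop about a thousandfold. Your vector carries VSV-G, which enters through the LDL receptor family and needs neither transporter.

For 30% positive cells, the multiplicity of infection is −ln(1 − 0.30), or about 0.36. Two million cells therefore need 720,000 transducing units, which is 36 microlitres of your stock. Count the cells on the day and adjust the volume in proportion.

Follow the core's standard protocol, leave one well untreated as a gating control, and allow about three days for the sensor to appear. To collect 150,000 cells, you will need to sort about 150,000/(0.30 × 0.5), or one million. Your culture will easily supply that, even with ordinary variation in titre. Check the positive fraction at the start of the session and sort as normal, without any extra dose for the deletion.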